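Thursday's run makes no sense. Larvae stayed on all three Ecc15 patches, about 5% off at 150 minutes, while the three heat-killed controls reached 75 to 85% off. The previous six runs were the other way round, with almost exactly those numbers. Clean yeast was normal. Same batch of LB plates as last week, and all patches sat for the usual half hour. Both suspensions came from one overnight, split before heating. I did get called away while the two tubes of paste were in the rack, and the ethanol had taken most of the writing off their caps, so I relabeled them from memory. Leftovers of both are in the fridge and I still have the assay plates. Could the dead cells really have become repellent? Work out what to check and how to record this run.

Almost certainly the two tubes were swapped when you relabeled them. All six patches reversed, the numbers match your usual results, and clean yeast behaved normally. Dead cells turning repellent wouldn't explain why the live ones stopped working on the same day.

Check today by streaking both leftover pastes on LB, keeping their current labels and adding a neutral A and B in ethanol-proof ink. Include clean yeast paste and your Ecc15 stock for comparison, and incubate at 29 to 30°C for one to two days. Yeast may grow from both tubes, so look specifically for bacterial colonies, using a microscope or cycloheximide plates if needed. A swap predicts heavy Ecc15 growth from the tube marked heat-killed and none from the one marked live. Streak the six assay patches too, since they show what each plate actually received. Larvae bring their own bacteria, so look for a large difference in Ecc15-like growth rather than sterility.

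If both tubes contain live Ecc15, suspect incomplete killing or cross-contamination. If neither does, or the labels prove correct, the run remains unexplained. In any of those cases, repeat with fresh, coded preparations, and only pursue repellent dead cells if the reversal returns.

Keep the raw counts under the labels you used on Thursday, and add a dated note such as: "Cap labels lost to ethanol and rewritten from memory before the assay. Results opposite to the previous six runs. Swap suspected, viability check pending." Add the outcome and plate photographs when you have them. Don't reassign the groups from behavior alone, because that assumes the result you're testing. If the cultures confirm a swap, you can defensibly reassign them with the correction disclosed, though with six good runs I'd exclude this one for lost sample identity and repeat it.

From now on, use different colored tubes for live and killed cells, and plate a little of each suspension on every run.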